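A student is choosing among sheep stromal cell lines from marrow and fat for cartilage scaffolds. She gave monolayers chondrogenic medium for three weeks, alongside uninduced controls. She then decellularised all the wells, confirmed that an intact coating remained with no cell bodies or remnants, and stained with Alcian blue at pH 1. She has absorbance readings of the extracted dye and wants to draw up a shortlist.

**When does extracted dye overrate a line?**

It does so when the blue lies inside cells. Poor cartilage formers can then stain as strongly as good ones, although only extracellular matrix counts.

**Could that be happening in her wells?**

No. The cells were removed before staining, so the dye bound to material they had deposited.

**How should she make her shortlist?**

She should use the absorbances as usual, subtracting each line's uninduced mean from its induced mean and ranking the differences. Lines within replicate scatter are tied, and the leaders go forward for confirmation in scaffolds.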